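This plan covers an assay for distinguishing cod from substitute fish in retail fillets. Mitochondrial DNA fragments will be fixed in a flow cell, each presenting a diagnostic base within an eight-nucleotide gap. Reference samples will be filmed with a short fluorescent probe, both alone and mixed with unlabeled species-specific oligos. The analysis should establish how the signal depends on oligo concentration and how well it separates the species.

Bound duration and total binding will both be primary outcomes, and both are expected to decline. Even where no toehold exists by design, 100–600 nM complementary competitor can substantially shorten a probe's stay, which an occupancy-only analysis would miss.

Perfectly paired and singly mismatched competitors will each be tested from 0 to 600 nM. Every concentration C will receive its own mean dwell τ, event rate and localization count, with 1/τ = 1/τ₀ + kC as a provisional fit. Because outside evidence is mixed, we will verify shortening in our buffer and revert to simple blocking if it is absent.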